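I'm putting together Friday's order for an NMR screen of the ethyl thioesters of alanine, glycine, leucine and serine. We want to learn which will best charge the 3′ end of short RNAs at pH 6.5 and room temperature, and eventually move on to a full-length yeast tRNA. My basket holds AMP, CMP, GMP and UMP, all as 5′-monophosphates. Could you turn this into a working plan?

Most people would buy those monophosphates because they resemble a piece of RNA, but they badly underreport its reactivity. With alanine ethyl thioester at pH 6.5, they give much less ester than nucleosides, probably because their extra charge raises the diol's pKa. RNA's terminal diol, whose neighbouring phosphate is a diester, reacts well.

Order the four unprotected nucleosides and a little AMP. Add a short labelled RNA, its complement, a competitor strand and a version of the labelled strand ending in 3′-phosphate. Get the thioesters with free amines, as N-acylation shuts the reaction down.

For NMR, use 200 mM thioester and 20 mM nucleoside, dropping guanosine to 2 mM, in 0.5–1 M MES at pH 6.5. Allow 18–24 hours at room temperature. Alanine should give roughly 20–25% ester on adenosine or cytidine, with hardly any at the 5′-hydroxyl.

For RNA, pair 0.5 µM labelled strand with 0.6 µM complement, since an unpaired strand is heavily acylated at internal 2′-hydroxyls. Incubate for 16 hours with 200 mM thioester, 500 mM KCl and 200–400 mM MES at pH 6.5. Add 30 equivalents of competitor for 5–10 minutes, quench, and run a denaturing gel in pH 5.2 acetate pre-cooled to 1 °C. A nearly product-free 3′-phosphate lane confirms terminal acylation.

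Different groups get different results with these models, so start by giving each thioester 20 mM adenosine, 20 mM AMP and the duplex in separate tubes, checking the pH of each. Two results would change my mind about nucleosides: a marked gap between adenosine and the duplex, or appreciable ester on adenosine's 5′-hydroxyl. Either would send me to duplex RNA for the screen. Redo the comparison if you change pH, add magnesium or freeze samples, and try the tRNA itself before expanding the panel.

On Friday, order nucleosides for screening and the RNA for confirming hits.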